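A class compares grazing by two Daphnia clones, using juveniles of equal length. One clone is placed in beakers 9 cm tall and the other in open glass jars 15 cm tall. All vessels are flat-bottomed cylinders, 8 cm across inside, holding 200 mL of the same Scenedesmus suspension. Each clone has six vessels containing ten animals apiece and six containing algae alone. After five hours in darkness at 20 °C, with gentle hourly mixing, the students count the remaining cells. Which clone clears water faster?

Convert each grazed vessel's final count into a clearance rate, using the grazer-free vessels as the reference. The formula is F = V × ln(Cc/Cg)/(Nt), where V is water volume, Cc and Cg are the final control and grazed algal densities, N is the number of animals, and t is the duration.

A comparison between containers needs more care when they differ in water depth divided by internal diameter. In a relatively deep, narrow column, cladocerans swim more slowly and clear less, and controls cannot correct for that. Here, however, both containers are 8 cm across and hold 200 mL. The water stands about 4 cm deep in each, giving a ratio of 0.5. The jars merely have more dry glass above the surface, so the ordinary analysis is appropriate.

Begin by averaging the six control counts for each clone to obtain its Cc. Using these final counts allows for algal growth or loss that would have happened without grazing.

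Next, calculate F separately for every grazed vessel. With 200 mL, ten animals and five hours, the expression reduces to 4 × ln(Cc/Cg), in millilitres per animal per hour. The logarithm is needed because animals clearing water at a steady rate remove a constant fraction of the remaining cells per unit time.

Then plot the six rates for each clone, and check any unusual value against the bench record for deaths or counting errors. Treat the vessel as the replicate, since the animals within it share one suspension.

Finally, compare the clone means with Welch's t test and report the difference with its 95% confidence interval. State the body length, food density, temperature and water dimensions alongside it. A clear difference can be read as a difference between the clones under these conditions, with no adjustment for glassware.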